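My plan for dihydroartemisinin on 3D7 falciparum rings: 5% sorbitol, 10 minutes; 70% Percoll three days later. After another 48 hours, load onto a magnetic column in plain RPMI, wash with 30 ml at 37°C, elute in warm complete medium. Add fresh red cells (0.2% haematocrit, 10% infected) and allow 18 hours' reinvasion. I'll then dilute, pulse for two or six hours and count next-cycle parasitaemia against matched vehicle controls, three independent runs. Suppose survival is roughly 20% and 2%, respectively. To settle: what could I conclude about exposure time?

The obvious reading is that six hours kills more rings than two, leaving about tenfold fewer survivors. Parasite age could undo this, since dihydroartemisinin sensitivity varies through the ring stage and my reinvasion window gives ages of roughly 0–18 hours. But the arms would need different age mixtures, and both come from one culture in each run. The longer pulse does reach slightly older stages, which is part of being exposed for longer. Matched vehicle controls cover handling and growth differences. So the reading holds: at this concentration, extending exposure from two to six hours cuts next-cycle survival of 3D7 rings roughly tenfold.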